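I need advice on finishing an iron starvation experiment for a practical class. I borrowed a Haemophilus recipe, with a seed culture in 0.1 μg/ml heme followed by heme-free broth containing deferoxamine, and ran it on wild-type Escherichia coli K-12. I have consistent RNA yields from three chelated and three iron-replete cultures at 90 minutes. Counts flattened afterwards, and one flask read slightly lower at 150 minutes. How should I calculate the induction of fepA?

Use your 90-minute RNA in the standard way. A late drop in counts casts doubt on earlier samples in heme-starved H. influenzae, which cannot make its own heme from scratch and depends on what the seed supplied. Wild-type E. coli K-12 synthesizes heme, so there is no seed shortfall to correct.

Check primer efficiencies and reference gene stability as usual. Take ΔCt as fepA Ct minus reference Ct, and ΔΔCt as the chelated mean minus the replete mean. Report 2^(−ΔΔCt) with its confidence interval, keeping all the flasks.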